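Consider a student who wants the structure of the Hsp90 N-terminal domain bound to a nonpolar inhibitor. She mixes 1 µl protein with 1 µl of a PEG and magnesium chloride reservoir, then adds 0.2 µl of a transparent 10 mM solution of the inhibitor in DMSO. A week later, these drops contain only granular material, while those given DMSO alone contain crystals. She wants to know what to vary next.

Every stock ingredient is diluted by 2.2/0.2, or elevenfold. Hydrophobic solubility often falls far more steeply as DMSO is diluted, so surplus inhibitor precipitates and can block crystallization. It follows that she needs a carrier that still works after dilution, as surfactant micelles probably do.

Before sacrificing dose, she should remake the 10 mM stock from powder in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, again using 0.2 µl per 2 µl drop. The recipe is not broadly validated, so she should compare both stocks in protein-free drops.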